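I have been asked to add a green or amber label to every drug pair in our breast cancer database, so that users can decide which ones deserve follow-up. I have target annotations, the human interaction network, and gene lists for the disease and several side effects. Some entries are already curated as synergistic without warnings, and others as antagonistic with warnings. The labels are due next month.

My instinct is to assign amber to anything a few edges from toxicity genes. That would probably mislabel our better entries. By raw separation, synergistic pairs without warnings tend to sit closer to side effect genes as well as disease genes. Perhaps they have more targets, or better connected ones. That is unproven, and I can probe it with unrelated gene lists and random targets matched for count and degree. I can't rely on that adjustment to flip the direction.

The labels should rest on which genes each pair favors, so I will do the following.

1. I'll retain STRING edges above 400 and merge both drugs' targets into one seed set.
2. I'll run a random walk with restart, repeating p ← 0.5Wp + 0.5p₀ until it settles. W is the normalized adjacency matrix, and p₀ weights the seeds equally.
3. I'll remove the seeds, sort the probabilities, and keep genes above the point farthest from the line joining the curve's ends.
4. I'll obtain normalized scores from positive-tailed preranked enrichment, using separate disease and toxicity sets of 5–500 genes.
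5. I'll compare the curated groups by rank-sum tests in both directions. I expect more disease enrichment in synergistic entries, and more liver and general toxicity enrichment in adverse ones. Cardiac and neural sets may still run backward, so I'll examine their overlap with disease genes.
6. Inside training folds only, I'll pick sets that differ as expected and cutoffs that maximize balanced accuracy. Disease sets vote +1 above cutoff and −1 below, with signs swapped for toxicity. I'll average each category, average the two results, and assign green to positive values.

Before release I need held-out specificity, because nearly half of adverse pairs, or even more, could turn green. The help page must also say that our curation confounds synergy with safety, so green doesn't establish that a pair is safe.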